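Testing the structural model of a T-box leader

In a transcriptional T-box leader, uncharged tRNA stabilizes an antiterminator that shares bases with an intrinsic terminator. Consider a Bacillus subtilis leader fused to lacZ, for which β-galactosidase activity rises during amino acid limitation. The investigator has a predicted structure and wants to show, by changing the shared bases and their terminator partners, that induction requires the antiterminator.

Reverse terminator pairs cumulatively, one at a time, from each end of the overlap. Wholesale reversal can leave expression high, because even four loop-end reversals may compromise termination despite conserved pairing, GC content and U-tract. That threshold derives from one terminator, so check every hairpin with the sensing domain and upstream antiterminator strand deleted. Divide its background-corrected activity by that of a terminator-free fusion, and retain mutants resembling the wild-type hairpin. Draw conclusions from the smallest retained changes that keep the complete leader off in both starved and fed cells.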